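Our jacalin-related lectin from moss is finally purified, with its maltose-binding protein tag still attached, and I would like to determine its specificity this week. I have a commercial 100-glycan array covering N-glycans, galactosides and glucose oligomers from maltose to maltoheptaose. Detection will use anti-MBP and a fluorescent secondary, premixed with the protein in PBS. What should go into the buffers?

Spots fluoresce wherever either half of your fusion sticks, and MBP sticks to malto-oligosaccharides. Even 10 mM maltose may fail to clear maltotriose and longer chains, which grip the tag more tightly. Compete with maltotriose itself, whose affinity is roughly sixfold higher.

Add **10 mM maltotriose** to your premix 15 minutes before loading, and **1 mM** to each wash. The wash amount is less certain, so check that matched MBP alone lights the longer chains without competitor and loses them with it. To assess the lectin's own α-glucan binding, which maltotriose could suppress, change tags.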